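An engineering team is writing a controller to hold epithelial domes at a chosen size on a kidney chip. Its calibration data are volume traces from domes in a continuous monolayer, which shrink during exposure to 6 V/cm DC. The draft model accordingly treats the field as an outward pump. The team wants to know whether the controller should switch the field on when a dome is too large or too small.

Conservation of volume gives dV/dt = J − L, where J is inward transport and L is leakage. The field also drives sheet migration, which probably raises L at the rim. Shrinkage therefore cannot establish negative J, and a controller assuming so could enlarge stationary domes it should empty.

Recalibrate with LY294002 titrated to stall migration, starting near 25 µM. Compare only domes with verified stationary surroundings against drug-treated shams. Expect inflation, meaning that stalled domes need the field when too small. Evidence is narrow and supports only direction, so confirm this on the chip.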